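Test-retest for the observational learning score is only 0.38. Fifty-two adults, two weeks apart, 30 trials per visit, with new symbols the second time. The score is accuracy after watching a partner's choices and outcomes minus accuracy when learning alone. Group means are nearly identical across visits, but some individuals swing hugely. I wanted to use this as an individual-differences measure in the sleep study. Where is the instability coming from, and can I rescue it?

Most of the instability probably comes from subtracting two noisy scores based on very few trials. If your 30 trials are split evenly and accuracy is around 70%, sampling error alone gives each person's difference a standard error of about 17 percentage points. Subtraction also removes the stable learning ability that the conditions share. Group means average this noise away, so they can match while individuals swing.

Symbol sets may contribute if some are easier to name, as may lucky early feedback. Real changes in alertness or strategy come third. To separate these, calculate split-half reliability within each visit, splitting by symbol pair if possible because successive learning trials are dependent. Similarly low values point to measurement noise, whereas high values point to something changing between visits.

You can probably improve it, and I would do the following.

- Collect about 120 trials per visit. Spearman-Brown predicts that quadrupling the length takes 0.38 to roughly 0.7, although your estimate is loose (95% interval about 0.12 to 0.59). Add short blocks with fresh symbols, since longer blocks drift towards ceiling.
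- Give everyone the same scripted partner behaviour and matched outcome schedules, pilot the symbols for difficulty, and include a practice block.
- Fit a hierarchical logistic model to the trials from both visits, estimating the correlation between each person's two condition effects. This shows whether there is a stable trait beneath the noise, though it cannot replace extra trials.
- Check each condition's reliability separately. If observational accuracy holds up, use it as the outcome with solo accuracy as a covariate, accepting that some general ability will remain in it.

Pilot the longer version before committing. As it stands, a true correlation of 0.30 with sleep would shrink to about 0.18, raising the sample needed for 80% power from around 85 to 230. If you cannot lengthen visits, average across several, or manipulate sleep within participants, which does not require stable individual rankings.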